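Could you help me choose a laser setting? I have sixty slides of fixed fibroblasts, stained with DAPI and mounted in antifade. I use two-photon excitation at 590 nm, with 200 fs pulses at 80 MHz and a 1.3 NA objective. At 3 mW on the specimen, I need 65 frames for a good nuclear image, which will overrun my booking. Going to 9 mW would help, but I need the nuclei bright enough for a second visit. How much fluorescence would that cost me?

It will probably cost about what you lose now. The common cubic rule predicts 27-fold faster fading and triple the dose, but it is an unsafe default for DNA stains. For your conditions, expect a bleaching exponent b above 1 but at most 2, and a signal exponent s near 1.7.

Tripling power then speeds fading 3–9 times, while you need as few as ten frames. The dose at equal counts changes by 3^(b−s), or roughly 0.5–1.4 times. Budget for the top of that range, or about 1.8 if saturation limits your signal gain to fivefold.

The evidence is thin and those doses are calculated, so use a spare slide first.

1. Measure signal per frame, S, across your range. Return to low power afterwards: recovery indicates saturation, while lasting loss indicates bleaching.
2. Record decays on fresh fields at 3, 6 and 9 mW, correct for laser drift, and fit each rate per frame, k.
3. Compare k/S and take the fastest setting whose loss, 1 − exp(−kN) over N frames, you can accept.
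4. Inspect count-matched images for damage and altered measurements.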